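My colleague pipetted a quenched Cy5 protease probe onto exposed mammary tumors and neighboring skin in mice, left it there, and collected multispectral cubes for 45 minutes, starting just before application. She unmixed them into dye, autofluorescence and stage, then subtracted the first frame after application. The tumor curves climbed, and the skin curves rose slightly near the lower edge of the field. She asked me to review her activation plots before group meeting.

The library needs a fourth entry, for intact probe. Quenching is incomplete, and her fit assigns most of the remaining glow to activated dye. Subtracting a frame removes only a constant. Liquid collecting downhill would still look like activation, which could explain the skin curves, while drainage from a tumor would hide some of its rise.

She can recover both references from her cubes. Intact is the skin spectrum immediately after application minus that skin's pre-probe spectrum. Activated is the tumor spectrum at its maximum minus that tumor's pre-probe spectrum. She should then refit all time points with fixed spectra and nonnegative weights:

I = a·Activated + u·Intact + b·Tissue + s·Stage.

The quantity to plot is the regional sum of a, less its pre-probe value, per treated area. Skin should now appear mainly in u, and an inhibitor control should reduce a in tumor.

How much accuracy this gains has not been established, so she should compare fits with and without Intact. If the normalized probe spectra agree within replicate scatter, or a and u seesaw erratically, she should keep her original analysis and add the inhibitor control.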